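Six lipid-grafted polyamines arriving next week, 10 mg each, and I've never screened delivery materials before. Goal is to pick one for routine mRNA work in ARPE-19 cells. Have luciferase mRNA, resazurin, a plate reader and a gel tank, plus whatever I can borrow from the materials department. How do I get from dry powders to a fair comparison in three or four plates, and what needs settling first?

I'd screen all six at four polymer:RNA weight ratios, then retest the best two for dose and reproducibility. Choose the one that gives strong expression from dispersed particles, with at least 80% viability across neighbouring conditions.

First ask the supplier about solubility, salt form and storage. Weight ratios are simplest, since N/P needs reliable amine contents. Fix your cell density and serum conditions too, because confluent, differentiated ARPE-19 cells are harder to transfect. You'll also need luciferase substrate, white plates, a luminescence mode on the reader and a positive control such as Lipofectamine MessengerMAX.

Let the vials warm before opening, weigh about 2 mg and dissolve in the recommended solvent. Without guidance, try ethanol at 5 to 10 mg/mL, or 25 mM sodium acetate at about pH 5 at 1 mg/mL. Aliquot clear stocks and keep the remaining powder dry.

- Before using cells, mix polymer and RNA in equal volumes of the acetate buffer at 2.5:1, 5:1, 10:1 and 20:1, and wait 15 minutes. Run about 200 ng RNA per lane on 1% agarose beside free RNA, and shift the range upward for any polymer that binds poorly, reaching about eight times its binding threshold.
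- Borrow DLS time to size at least the two lowest ratios that bind, ideally in medium too. Fully bound RNA can still form micron-sized aggregates, which may settle onto cells and make a low ratio both brightest and most toxic. Acidic mixing makes this less likely, but if you see it, try more polymer before rejecting the material.
- For plate one, seed about 10,000 cells per well in a 96-well plate, aiming for 70 to 80% confluence next day. Add 100 ng RNA in 10 µL to 100 µL complete medium, keeping ethanol below 0.5%. Triplicates take 72 wells, leaving room for untreated, vehicle, naked RNA, positive and cell-free controls.
- On plate two, test the best two polymers at 25, 50, 100 and 200 ng around their best ratios.
- Use plates three and four to repeat the finalists on separate days with fresh complexes.

At 24 hours, read resazurin after a one to two hour incubation, then rinse and assay luciferase in the same wells. If only the positive control works, try four hours of serum-free exposure. Size the finalists at their chosen ratios, and break a tie on ease of dissolving and resupply.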